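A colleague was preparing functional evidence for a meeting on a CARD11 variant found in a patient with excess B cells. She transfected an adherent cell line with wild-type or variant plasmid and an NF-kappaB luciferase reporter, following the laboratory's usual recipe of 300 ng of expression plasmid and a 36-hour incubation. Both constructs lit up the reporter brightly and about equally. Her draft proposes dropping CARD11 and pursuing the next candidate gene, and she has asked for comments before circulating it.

Keep CARD11 on the list, and repeat the comparison with lysis about 9 hours after adding the transfection mix. Wild type is plainly active here, and prolonged overexpression may have brought both constructs to the highest output these cells can give. Under those conditions, a variant with three times the activity can finish level with wild type. The existing plate therefore cannot exclude a gain of function.

For the repeat, use 24-well plates with 100 ng of CARD11 plasmid and 100 ng of reporter per well. Include wells with empty vector in place of CARD11. This early harvest takes priority if resources are short, and the intermediate steps leading to NF-kappaB do not justify postponing it.

If possible, prepare a second plate for 24 hours. Begin near 6 ng of each CARD11 plasmid and keep doubling until the signal stops growing. Hold the reporter amount steady and make up total DNA with empty vector. Dropping from 300 to 150 ng alone may change nothing.

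Express every reading as a multiple of the control harvested with it. Then divide the variant's multiple by the wild type's, keeping every dose and time separate, because including plateau values would dilute a real difference.

Base the decision on conditions where both constructs are well above control yet have room to rise. Signals near baseline call for a somewhat later harvest, while flat, overlapping curves call for an earlier one or less plasmid. Immunoblot cells from those same conditions to rule out unequal abundance. A variant that leads early and at low doses, with the lead disappearing at high doses, is probably more potent.

Nine hours has been examined in very few settings, so let these checks establish the window for this line and reporter. The revised draft should state the dose and time beside each ratio. Only a tie below the plateau would count against increased activity in this assay.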